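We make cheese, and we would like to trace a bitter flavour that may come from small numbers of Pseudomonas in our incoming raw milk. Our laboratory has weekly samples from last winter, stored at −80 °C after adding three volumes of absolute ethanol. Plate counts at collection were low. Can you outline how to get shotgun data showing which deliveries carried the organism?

The usual first thought is to extract total DNA, on the assumption that alcohol leaves Gram-negative cells too leaky for selective host lysis. That would spend most of your run on cow DNA. Depletion can work on milk preserved like yours, so make it your starting choice. The support comes from Brucella with a single kit, which means Pseudomonas needs its own check.

1. Spike some control milk with a little Pseudomonas, leave some unspiked, and preserve both like the archive. Divide these and a few deliveries between depletion and total extraction.
2. Centrifuge 4 mL portions at 16,000 × g, drain them well, and resuspend each in 200 µL of PBS.
3. Take the depletion portions through HostZERO, removing host DNA before milling with beads for 3 minutes at 50 Hz in a precooled instrument.
4. Sequence everything, including a blank from each kit, then run Kraken2 and confirm hits with BLAST.

Those blanks are essential for you. Pseudomonadaceae DNA occurs in reagents and becomes more prominent once host DNA is gone, which can imitate exactly the result you hope for. Deplete the remaining samples only if the spike's reads per million improve and clearly exceed the unspiked milk, and the blanks cannot explain the gain.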